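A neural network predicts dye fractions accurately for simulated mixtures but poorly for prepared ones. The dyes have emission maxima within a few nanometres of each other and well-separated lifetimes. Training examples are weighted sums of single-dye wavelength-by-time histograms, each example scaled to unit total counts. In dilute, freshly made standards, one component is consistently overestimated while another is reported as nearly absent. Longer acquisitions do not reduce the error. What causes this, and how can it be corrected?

Most likely, scaling by total counts preserves tiny spectral differences, which the network learns in preference to lifetimes. Real mixtures deviate slightly from summed references, and it reads that as composition. More photons cannot remove that bias.

After summing the references, drop dim wavelength channels with one fixed mask and divide each remaining decay by its own peak, so the network must use decay shape. Retrain, treating real data identically. The gain isn't guaranteed, so compare both scalings on prepared mixtures.

Also remeasure each pure dye and overlay it on its reference, checking wavelength and time zero. If they drifted, retrain on fresh references with random shifts, background and Poisson noise. Alternatively, sum over wavelength and fit the well-separated decays directly.

Check the labels too. Mixing normalised references teaches photon fractions, so bright dyes are overestimated relative to concentration. Divide each prediction by that dye's measured counts per unit concentration and renormalise.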